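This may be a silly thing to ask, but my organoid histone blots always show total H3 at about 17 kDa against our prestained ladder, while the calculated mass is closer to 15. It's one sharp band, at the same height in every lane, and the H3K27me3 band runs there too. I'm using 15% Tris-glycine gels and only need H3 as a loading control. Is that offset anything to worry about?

No, that's nothing to worry about. Histone H3 has a calculated mass of about 15.3 kDa but routinely runs at around 17, which is the size many antibody datasheets list. One sharp band at the same height in every lane, with H3K27me3 in the same place, is just what you want.

Histones are small and very positively charged, so they move a little more slowly in SDS gels than their mass predicts. Prestained ladders are also approximate, because the attached dye affects migration differently in different buffer systems. Trimethylation adds only 42 Da, far too little to shift the band.

Your 15% gels are a good choice, so carry on as you are. A few things help when H3 is the loading control:

- Because the two signals overlap, use antibodies from different host species with two-color fluorescence, or run duplicate gels from the same samples. Stripping and reprobing can leave signal that you can't distinguish from the new band, so if you must strip, probe H3K27me3 first and check with secondary alone afterward.
- H3 is so abundant that it saturates easily, which can make uneven loading look even. Run a twofold dilution series once to find the linear range, starting from about 2 µg of histone extract or 10 µg of whole-cell lysate.
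- For quantification, divide H3K27me3 by total H3 for each sample, then express that ratio relative to the controls on the same blot.

In the figure, just mark the ladder positions where they ran and label the band H3. The offset needs no explanation.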